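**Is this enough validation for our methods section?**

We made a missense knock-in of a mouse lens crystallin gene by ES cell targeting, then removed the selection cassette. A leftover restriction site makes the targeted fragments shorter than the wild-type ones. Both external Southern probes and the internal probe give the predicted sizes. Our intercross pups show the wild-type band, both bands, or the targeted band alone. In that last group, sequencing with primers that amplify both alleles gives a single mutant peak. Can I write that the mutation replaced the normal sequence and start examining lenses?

**Best answer:** Yes, you can write that and begin.

Correct fragment sizes can mislead when all the evidence comes from heterozygotes. Targeting sometimes duplicates a stretch longer than the probed fragments, so the engineered chromosome keeps a normal copy next to the mutant one. A heterozygote's other chromosome contributes a normal band and a normal base in any case, which hides the extra copy.

Your third group of pups settles the matter. They have only the targeted band and only the mutant base. A normal copy retained on the engineered chromosome would be inherited with the mutation, so even homozygotes would show both bands and a mixed peak. Your probes and primers can detect the normal sequence, and they find none in these animals. You therefore have no need of a dosage assay or genome sequencing to support this claim.

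In the methods, list the enzymes, probes and fragment sizes, and state that homozygotes lack the wild-type band and base. Then compare lenses among littermates of the three genotypes as planned.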